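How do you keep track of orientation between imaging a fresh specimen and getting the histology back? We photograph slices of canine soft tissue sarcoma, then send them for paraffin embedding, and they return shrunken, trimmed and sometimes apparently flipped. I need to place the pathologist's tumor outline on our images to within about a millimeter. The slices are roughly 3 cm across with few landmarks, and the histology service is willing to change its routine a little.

I'd add your own landmarks before photographing, using inked needle tracks that appear in both the image and the section.

1. Cut slices 3 to 4 mm thick. Pass a needle dipped in tissue marking dye straight through at six to eight places in an asymmetric pattern, including some near the expected tumor boundary.
2. Notch one corner and ink two adjacent edges different colors, so any flip is obvious. Photograph the face to be sectioned, with a ruler level with it.
3. Fix the slice flat between foam pads for 24 to 48 hours. A 3 cm slice is tight in a standard cassette, so request large format, or halve it yourself and photograph again, keeping at least four tracks per piece.
4. Ask the service to embed the imaged face down, leave the edges untrimmed, and take the first complete section, recording its depth. Send your annotated photograph along.
5. Have the pathologist outline a slide scan, then match the tracks in Fiji's BigWarp. Start with an affine transform to correct shrinkage, using a thin plate spline only if distortion remains.
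6. Leave each track out of the fit in turn to check that it lands within a millimeter.

If you miss that tolerance, a photograph of the block face makes a useful intermediate, so request one routinely.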